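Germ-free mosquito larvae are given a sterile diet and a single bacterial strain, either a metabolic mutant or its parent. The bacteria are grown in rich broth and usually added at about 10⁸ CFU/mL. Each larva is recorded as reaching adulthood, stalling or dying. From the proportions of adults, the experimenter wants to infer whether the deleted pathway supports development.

Bacterial biomass has two sources: what was added and what grew on the diet. If the population rises from N₀ to N, the added share is roughly N₀/N. A heavy inoculum makes that share large and probably supplies nutrients regardless of the deletion. Replication cannot remove this supply, but lowering N₀ can.

It follows that both strains should be tested at about 10³ and 10⁸ CFU/mL together, using washed cells, plate-verified doses, equal food and uninoculated controls. Raise the low dose only as far as the parent needs. Score individually housed larvae for 14 days, then fit the binomial model `adult ~ strain * dose + (1 | replicate)`, with corrected comparisons within doses.

A small inoculum could also fail by growing poorly, so count bacteria in water and fourth instars. Normal counts with fewer adults suggest a metabolic contribution, which complementation should confirm. High-dose recovery indicates masking. Dispensability requires a low-dose interval excluding meaningful loss.

This mechanism is inferred from one pathway, host and diet, so test it elsewhere.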